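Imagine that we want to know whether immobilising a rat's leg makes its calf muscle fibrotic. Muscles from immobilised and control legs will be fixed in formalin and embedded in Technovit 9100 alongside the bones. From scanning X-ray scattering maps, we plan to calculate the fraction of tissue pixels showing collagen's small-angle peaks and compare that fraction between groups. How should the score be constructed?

A pixel counts only if it contains collagen and that collagen gives detectable peaks. Ignoring false positives, the score is therefore S = f × p, where f is the true fraction of collagen-containing pixels and p is the probability of detection after processing.

Comparing scores assumes that p is substantial and similar between groups. But this resin removes collagen's D-period peaks from fixed muscle, driving p towards zero. Then S approaches zero whatever f is, and equal scores cannot rule out fibrosis. Surviving myofibril peaks offer no reassurance, since they persist, at about 1.4 times native q, when collagen's are gone.

The loss is known from very little bovine tissue, so check it in rat. Take three pieces of one muscle, each with visible connective tissue. Scan one unprocessed, one withdrawn just before embedding, and one embedded, over a wide q range at the planned thickness and exposure. This locates the stage at which p collapses.

Keep the study muscles out of the resin, and score them formalin-fixed, unembedded and sealed against drying.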